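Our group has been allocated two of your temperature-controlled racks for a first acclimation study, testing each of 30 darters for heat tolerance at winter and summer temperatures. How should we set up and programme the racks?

I'd run one rack cold and one warm, start 15 darters in each, test them, then swap treatments and retest, allowing extra time for the fish going from warm to cold. That helps separate temperature from time in captivity. For many temperate darters, 10 and 22°C are reasonable, but match your collection site.

- Before fish arrive, cycle the biofilters, allowing four to six weeks if they're new. Run both racks at their targets for a week with independent loggers on the top and bottom shelves.
- Settle the fish for two weeks near collection temperature. Tag them with elastomer or house them singly, and balance size and sex across at least three tanks per rack.
- Provide shelters, some current and tight lids. Offer live or frozen food, since darters often refuse flakes.
- Programme changes of 1 to 2°C a day, then hold within about 0.5°C for four weeks, counting from arrival at the target.
- Extend that to six to eight weeks for the fish going from warm to cold. Warm acclimation and testing can leave heat tolerance raised even after a month in the cold, shrinking the apparent seasonal difference, and balancing the orders won't cancel that.
- Use 12 hours of light in both racks to isolate temperature. Seasonal day lengths are better only if you want the combined seasonal effect.
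- Set alarms 2°C either side of the target, with an independent heater cutoff. Check ammonia and nitrite daily during ramps, as cooling slows the biofilter.

Measure heat tolerance (CTmax) in a separate aerated bath. Fast the fish for 24 hours, start at their acclimation temperature and warm at 0.3°C a minute. Darters rest on the bottom, so use failure to right themselves after a gentle nudge as the endpoint, then return them immediately to water at their acclimation temperature. Pilot this on a few spare fish, covered by your ethics approval, to confirm they recover well.

Allow a week's recovery before the second ramp. For the swap, leave the fish in their tanks and reverse the programmes, so that each rack runs both temperatures and rack differences can't pass for acclimation.

How long darters need in the cold is uncertain, so compare the two groups at each temperature. If the fish that started warm score higher only in the cold, estimate the seasonal difference from the first round.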